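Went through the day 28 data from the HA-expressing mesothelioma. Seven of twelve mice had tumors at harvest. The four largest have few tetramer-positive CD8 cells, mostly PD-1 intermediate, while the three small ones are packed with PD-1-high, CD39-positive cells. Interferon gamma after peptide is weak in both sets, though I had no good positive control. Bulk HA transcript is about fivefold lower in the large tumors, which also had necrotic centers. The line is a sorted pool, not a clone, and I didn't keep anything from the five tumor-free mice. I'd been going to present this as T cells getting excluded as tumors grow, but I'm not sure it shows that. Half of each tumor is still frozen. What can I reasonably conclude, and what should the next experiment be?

You can conclude that large tumors contain fewer HA-specific CD8 cells and less HA transcript, but not that T cells become excluded. That needs spatial and time course data. My best bet is outgrowth of HA-low cells from your pool, which would also explain the lower PD-1. Necrosis or stromal dilution could lower bulk HA too. The small tumors' phenotype suggests sustained antigen recognition, but the interferon result cannot establish exhaustion. The five tumor-free mice could reflect rejection or failed take.

I'd proceed in this order:

1. Section the frozen halves and stain for CD8, HA and a tumor marker. HA-negative viable tumor supports antigen escape, while CD8 cells held at the margin of HA-positive tumor support exclusion.
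2. Measure HA DNA and RNA in viable, tumor-rich regions. Reduced DNA suggests loss of transgene-bearing cells, while retained DNA with low RNA suggests silencing.
3. Check HA uniformity in the starting pool by flow.
4. Repeat with a validated clone alongside the pool, harvesting preassigned groups of six to eight around days 7, 14 and 28. Add CD8-depleted mice, where retained HA would implicate immune selection. Keep them depleted throughout, since CD8 cells can return about three weeks after one dose. Include PMA/ionomycin and HA-immunized splenocytes as controls, and keep spleens and draining nodes from tumor-free mice.

If the clone is mostly rejected, pilot a single 200 µg intraperitoneal dose of anti-CD8 at implantation, which may give you infiltrated day 28 tumors. Confirm CD8 recovery, and keep those mice out of the time course because their early response is altered.

For now, present it as “larger tumors are associated with lower HA expression and fewer HA-specific T cells.”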